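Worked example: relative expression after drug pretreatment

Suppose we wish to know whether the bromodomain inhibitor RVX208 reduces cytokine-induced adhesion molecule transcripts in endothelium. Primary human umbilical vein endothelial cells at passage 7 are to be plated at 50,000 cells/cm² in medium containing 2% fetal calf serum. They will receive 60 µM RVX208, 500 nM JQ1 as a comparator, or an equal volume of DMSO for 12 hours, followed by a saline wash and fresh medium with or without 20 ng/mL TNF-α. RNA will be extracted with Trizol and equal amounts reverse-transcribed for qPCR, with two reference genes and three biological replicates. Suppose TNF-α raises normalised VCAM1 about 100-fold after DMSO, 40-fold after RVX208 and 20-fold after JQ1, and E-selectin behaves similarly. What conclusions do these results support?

My first question is whether sick cells could produce this pattern, since 60 µM sounds high. RVX208 is a fairly weak inhibitor, though, and tens of micromolar is an ordinary working range, as is 500 nM for JQ1. Twelve hours is more likely to slow proliferation than to kill much of the monolayer. Dead cells would also mostly leave with the wash, and equal RNA input with two reference genes corrects for cell number. Toxicity would have to cut induction by 60–80% in the remaining cells, relative to their reference transcripts, while still allowing a 20- to 40-fold response. I find that unlikely, and steady reference Ct values and a viability stain would readily check it.

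I also wonder about the wash, because both inhibitors bind reversibly. Losing drug would weaken the suppression, however, so it cannot explain it away.

I conclude that RVX208 pretreatment reduces TNF-α-induced VCAM1 transcript levels by about 60%, and JQ1 by about 80%, with E-selectin behaving similarly, assuming comparable unstimulated baselines. Agreement between two chemically distinct inhibitors supports a role for BET proteins. It does not single out BRD4 or demonstrate reduced surface protein or leukocyte adhesion, and JQ1's larger effect applies to these particular doses.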